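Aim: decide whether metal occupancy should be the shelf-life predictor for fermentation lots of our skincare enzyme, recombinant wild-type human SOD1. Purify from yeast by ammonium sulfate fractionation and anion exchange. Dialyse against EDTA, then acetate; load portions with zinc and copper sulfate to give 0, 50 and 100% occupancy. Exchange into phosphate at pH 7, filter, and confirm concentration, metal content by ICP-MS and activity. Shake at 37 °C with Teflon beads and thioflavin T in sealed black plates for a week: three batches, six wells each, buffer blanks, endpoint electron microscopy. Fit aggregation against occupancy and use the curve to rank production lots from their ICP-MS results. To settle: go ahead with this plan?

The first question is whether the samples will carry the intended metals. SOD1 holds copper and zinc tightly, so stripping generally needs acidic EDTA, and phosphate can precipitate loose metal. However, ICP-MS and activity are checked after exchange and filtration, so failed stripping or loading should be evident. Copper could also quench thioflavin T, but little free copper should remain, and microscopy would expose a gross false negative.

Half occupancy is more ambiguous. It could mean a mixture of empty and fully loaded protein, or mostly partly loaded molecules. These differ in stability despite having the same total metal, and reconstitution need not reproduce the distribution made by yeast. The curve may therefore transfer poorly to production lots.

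Untreated protein would test that transfer, but there is a more basic question that applies even at full occupancy: is the polypeptide chemically the same after loading? Human SOD1 carries free cysteines, and the plan exposes them to copper sulfate with no exclusion of oxygen. Copper catalyses thiol oxidation, which can proceed to irreversible sulfinic and sulfonic acids. Buffer exchange would not undo this, ICP-MS counts only the metals, and the active site could work normally.

Such a change removes groups that can crosslink chains and adds negative charge, so it could itself hinder aggregation. A flat trace at 100% occupancy might then reflect modified cysteine as well as bound metal. Microscopy would confirm that aggregates were absent without explaining why. Metals probably do protect, but the curve could promise much more protection than fermentation lots possess.

The plan needs two additions before it is used for ranking. Compare free thiols in as-isolated, stripped and reloaded portions by maleimide-PEG labelling in SDS. Then assay as-isolated protein, with copper and zinc measured, beside the reloaded series under conditions where the untreated protein does aggregate. If reloading costs thiols or gives unexplained resistance, base the relationship on as-isolated lots.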